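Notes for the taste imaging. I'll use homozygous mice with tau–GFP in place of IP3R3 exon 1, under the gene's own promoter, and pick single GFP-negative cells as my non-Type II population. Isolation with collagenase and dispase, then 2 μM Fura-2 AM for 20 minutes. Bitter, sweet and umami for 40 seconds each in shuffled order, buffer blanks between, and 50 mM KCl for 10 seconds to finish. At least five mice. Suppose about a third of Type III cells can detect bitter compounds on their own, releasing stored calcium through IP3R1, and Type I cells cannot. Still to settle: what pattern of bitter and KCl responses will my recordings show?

With both copies of IP3R3 disrupted, Type II cells lose their normal route to calcium release. My GFP-negative pool should be mostly Type I and Type III cells. Type III cells have voltage-gated calcium channels and respond to KCl, whereas Type I cells do not. Bitter signalling through IP3R1 is untouched by the knockout, and picking single cells removes input from neighbours.

Could GFP misreport cell type? It sits at the native locus under the native promoter, so it should follow IP3R3 expression closely. Even if I picked an occasional unlabelled Type II cell, it would lack IP3R3 and would generally lack a KCl response too. It would join the silent cells without creating a false dual responder. An occasional green Type III cell would merely be left out. Neither error would change the pattern.

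I therefore expect three groups. About a third of the KCl-responsive cells will also show a calcium rise to bitter, and these are the bitter-sensitive Type III cells. The other two thirds will respond to KCl but not bitter. The remaining cells, mainly Type I, will respond to neither, and buffer blanks should stay flat. Bitter responders will make up less than a third of all GFP-negative cells, depending on how many Type I cells I pick, and essentially every healthy bitter responder will also respond to the final KCl pulse.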